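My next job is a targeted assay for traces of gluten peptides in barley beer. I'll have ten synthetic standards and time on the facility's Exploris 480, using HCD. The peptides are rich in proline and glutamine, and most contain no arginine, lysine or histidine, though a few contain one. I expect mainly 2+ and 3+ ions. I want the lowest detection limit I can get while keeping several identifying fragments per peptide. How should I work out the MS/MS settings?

The first thing to compare is each precursor's charge with its count of Arg, Lys and His. Nearly all of mine will have more charges than basic residues. For synthetic peptides infused on this instrument, such precursors have lower optimal normalized collision energies (NCE) as a group. Copying the default of 30 often loses signal, and even a sweep that begins at 20 can miss an optimum in the mid-teens.

A proton with no basic side chain to hold it may encourage backbone cleavage, although higher charge itself could also contribute. I know the pattern from work on peptides such as HLA ligands, so my own curves will have to show how far these gluten peptides follow it.

1. I'll list the charge states of each peptide and tune those with excess charge first, since they are often the most intense forms in LC-MS.
2. I'll infuse each standard and isolate every available charge state from 1+ to 4+ separately.
3. I'll step NCE from 4 to 42 in increments of 2, with five scans at each value. Randomizing the order will keep spray drift from looking like an energy effect.
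4. I'll rank the fragments of at least three residues and find the energy where the fifth-ranked one has its highest mean intensity. This rewards having several usable transitions, which can already be well formed in the mid-teens.
5. I'll compare that signal with the signal at 30. A ratio of 1.5 or more, with p below 0.05 in a one-sided Welch's test, counts as a clear gain.
6. I'll run standards spiked into beer extract to check for interference and establish the detection limits.

I won't assign 15 to everything or subtract a fixed amount per charge, because the count only predicts the usual direction. Every precursor gets swept, and its own optimum goes into the method.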